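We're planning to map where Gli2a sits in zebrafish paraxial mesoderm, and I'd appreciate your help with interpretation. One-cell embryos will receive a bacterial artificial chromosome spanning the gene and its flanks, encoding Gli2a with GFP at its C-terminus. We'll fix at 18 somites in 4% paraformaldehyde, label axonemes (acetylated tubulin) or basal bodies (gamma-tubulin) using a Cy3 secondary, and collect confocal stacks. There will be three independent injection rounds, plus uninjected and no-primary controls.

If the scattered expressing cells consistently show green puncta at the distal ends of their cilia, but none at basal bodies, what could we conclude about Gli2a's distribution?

Could GFP itself be taking the fusion there? It has no ciliary targeting signal, and free GFP spreads diffusely through the cell without concentrating at ciliary tips, so distal puncta point to the Gli2a portion. The two markers establish which end is which, uninjected embryos control for autofluorescence, and scattered expression is normal after BAC injection. The native regulatory sequences also favour reasonably physiological expression, although copy number varies between cells.

You could conclude that Gli2a, as reported by the fusion, concentrates at the distal tips of primary cilia in paraxial mesoderm at 18 somites, with no detectable enrichment at basal bodies, consistent with its role in Hedgehog signalling.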